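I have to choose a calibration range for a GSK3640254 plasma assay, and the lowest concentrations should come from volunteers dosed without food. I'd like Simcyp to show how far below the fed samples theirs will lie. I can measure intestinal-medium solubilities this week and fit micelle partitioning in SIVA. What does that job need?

It needs oleic acid, which approximately halves this drug's fasted solubility. Plain FaSSIF and FeSSIF coefficients would give believable fed exposure but place my fasted samples too high, narrowing the gap.

Per millilitre, I'll add 0.53 mg oleic acid and 0.027 mg cholesterol to FaSSIF (pH 6.5), and 6.5 mg and 0.72 mg to FeSSIF (near pH 5). Only these two solubilities, taken after 24 hours at 37 °C, will determine my shared neutral and ionized coefficients. That leaves fed solubility's response to pH uncaptured, but I'll base the range on its better fasted prediction.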